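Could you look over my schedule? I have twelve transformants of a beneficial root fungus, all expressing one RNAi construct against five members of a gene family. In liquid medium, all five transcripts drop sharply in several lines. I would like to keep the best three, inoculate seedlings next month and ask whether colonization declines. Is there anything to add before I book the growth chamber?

Put a seedling screen before the selection. Genes silenced in liquid can escape or exceed wild-type expression in roots, even with a constitutive construct. This is documented in only a few fungi, so check yours.

Inoculate all twelve lines, wild type and an empty-vector control, at least in triplicate. Harvest early and established colonization, covering each target's induction. Quantify all five transcripts individually with primers outside the construct, normalize to stable fungus-specific references, and divide by wild type in roots of the same age. Keep independent lines in which every target stays low there.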